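A chemist extracting plants with supercritical carbon dioxide would naturally assume that a weaker solvent just takes longer. Yet the yield can level off lower, possibly because the tissue holds on to some of the product. A model with one fixed final yield blames the shortfall on speed, and promises too much from a longer run.

Plant virologists estimate how many genomes start replicating in a cell from how often two fluorescent labels appear together. The colours can contribute unequally, for unknown reasons, making two-colour cells rarer. Insist on equal shares, and the count comes out too low. In both fields, a mistake in what was assumed reappears in what was estimated.

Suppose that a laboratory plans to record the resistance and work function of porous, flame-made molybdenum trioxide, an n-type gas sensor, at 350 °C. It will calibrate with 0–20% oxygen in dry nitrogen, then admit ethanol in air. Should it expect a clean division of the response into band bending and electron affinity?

The counterpart of the fixed yield, or the equal shares, is the premise that oxygen changes only band bending, the surface barrier that controls resistance. Affinity, like speed or genome count, takes up the slack. A faulty reference could invent an affinity shift of either sign.

There is reason for suspicion. On a related oxide, flame-made, undoped γ-WO3, resistance plotted against work function can double back during an oxygen series, possibly because oxygen adsorbs as molecules. Acetone at constant oxygen can nevertheless give a straight logarithmic plot.

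Whether molybdenum trioxide does likewise needs checking. Accept its oxygen reference only if both signals rise reversibly and log resistance is linear in work function. Otherwise, report those points unfitted. Run ethanol from below 1 ppm to tens of ppm in dry air and, if that series is log-linear, use its own slope to interpret the response, giving affinity only as a range over plausible reference slopes.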